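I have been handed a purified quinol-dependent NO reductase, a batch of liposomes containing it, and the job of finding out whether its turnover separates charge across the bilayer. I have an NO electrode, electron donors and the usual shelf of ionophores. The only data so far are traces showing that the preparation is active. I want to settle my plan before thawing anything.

If the enzyme builds a gradient that holds it back, collapsing that gradient should speed it up. So I want the respiratory control ratio, RCR = uncoupled rate / coupled rate.

My reflex is valinomycin followed by a protonophore, but that assumes both leave the protein alone. Valinomycin can slow this type of reductase by something like a quarter to a third, enough to erase a modest stimulation, and it stays in the membrane after the next addition. That knowledge comes from just one enzyme, so I must find out how mine behaves.

My first experiment therefore uses solubilised protein, which cannot sustain a gradient. I will run solvent, each ionophore and their combination with my intended doses and donor, then calculate f = ionophore rate / solvent rate.

For the liposomes, I will take fresh aliquots and add only a protonophore with f near 1. CCCP at about 10 µM is my first candidate. FCCP would need its own check.

Where I read the slope matters too. NO beyond roughly 20 µM can be inhibitory, sometimes visibly so only after uncoupling, which would flatten my ratio. I will let separate coupled and uncoupled runs go to completion, look for the optimum around 5–10 µM, and compare them at an identical concentration there.

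Could the donor create the gradient? I will try both menadione/dithiothreitol and phenazine methosulfate/ascorbate, and run a matched cytochrome c-dependent NO reductase, which should not accelerate. If I end up comparing batches, I will co-reconstitute an aa3-type oxidase and divide the NO RCR by the oxygen RCR.

Should I reproducibly get about 2 with clean controls, I can argue for electrogenicity, though not for pumping or any pathway. Should I get about 1 with inhibition excluded, electroneutrality is plausible, but so is a limiting step that does not feel the gradient. I would then measure the potential itself.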